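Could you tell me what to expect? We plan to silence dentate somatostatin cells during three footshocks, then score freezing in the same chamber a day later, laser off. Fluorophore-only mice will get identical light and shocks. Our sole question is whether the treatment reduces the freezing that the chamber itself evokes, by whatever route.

Heating needn't worry you, since both groups get the same light. I did pause over training in one brain state and testing in another. Recall can come to require the state present at learning, so mice like yours may look amnesic, yet freeze when the same cells are silenced again. Anyone claiming failed formation should check for that in both the training chamber and a novel one.

But this only misleads when freezing is used to infer what was stored. You are asking what the chamber evokes, and a memory that it can't retrieve gives a real reduction too.

Lower freezing is plausible, though labs' results are mixed. Check it with the laser-off comparison exactly as planned, and report any drop as reduced freezing to the context.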